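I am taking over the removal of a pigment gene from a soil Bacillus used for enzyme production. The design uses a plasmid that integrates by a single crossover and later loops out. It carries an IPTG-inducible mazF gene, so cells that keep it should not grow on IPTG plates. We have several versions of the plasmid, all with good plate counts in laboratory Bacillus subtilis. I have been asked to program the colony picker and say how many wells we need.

Looping out a plasmid still depends on a switch that must be harmless when off and stop growth when on. That balance may not survive a change of host. In oral streptococci, one repressor residue can separate thousandfold selection from essentially none, even though both variants work in a relative. Those numbers do not predict this system, but they tell me not to set the picker from B. subtilis counts.

1. I will sequence the repressor, promoter, ribosome binding site, and mazF in every version, since working constructs can pick up compensatory mutations.

2. I will look for the matching antitoxin in our isolate, including on its plasmids.

3. I will integrate several versions at the pigment locus in parallel. This comparison matters most, because their performance in the old host may not distinguish them.

4. I will plate dilutions of several integrants with and without IPTG, keeping antibiotic selection for the plasmid so that loop-outs do not inflate the survivors. R is CFU/mL without IPTG divided by CFU/mL with it. I want at least 1,000 and normal uninduced growth, because leaky toxicity favors suppressors.

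5. If R is near one, I will change versions. Testing a second locus will help separate a host problem from a site problem.

6. I will then allow excision without antibiotic and plate on IPTG. With excision frequency f, the plasmid-free fraction is about f/(f + 1/R). Loop-outs can also restore the original gene, so if the two outcomes are equally likely, the deletion fraction p is half that. I need ln(0.05)/ln(1 − p) wells for a 95% chance of a hit. At f = 0.001, that is eleven when R is 1,000 and about 6,000 when R is one.

7. There is no second transformation to pair with a no-DNA control, so my integrant plates will indicate background escape. I will confirm marker loss, sequence the deletion, and complement it to check that the color change comes from my edit.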